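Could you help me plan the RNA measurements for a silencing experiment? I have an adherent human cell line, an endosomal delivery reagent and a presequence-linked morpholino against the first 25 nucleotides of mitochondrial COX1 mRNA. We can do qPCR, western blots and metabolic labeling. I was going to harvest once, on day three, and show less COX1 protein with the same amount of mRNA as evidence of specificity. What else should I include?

Change your criterion for success first. This morpholino can lower COX1 mRNA rapidly and strongly in cells even though it does not cleave RNA. Requiring a stable transcript, as seen in isolated mitochondria, could make you reject a working reagent.

1. Keep your target site, which lies within the first 40 nucleotides. Begin near 2 µM conjugate with delivery reagent, and titrate for your line.
2. Label new mitochondrial proteins while emetine stops cytosolic translation. Expect COX1 synthesis to drop within three hours. The western signal takes days to follow.
3. Collect RNA at about 4, 8, 24, 48 and 72 hours. Judge specificity within 48 hours, because other mitochondrial transcripts can dip by day three.
4. Calculate 2^(−ΔΔCt), where ΔCt is target minus reference and ΔΔCt is treated minus control. Do this against a nuclear reference and against several untargeted mitochondrial transcripts. Selective loss appears both ways. Confirm that mitochondrial DNA copy number is steady.
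5. Add a morpholino binding around nucleotide 200, and verify that it spares synthesis and mRNA. A scrambled control cannot distinguish binding from blocking.
6. Test thiamphenicol alone and with your blocker, measuring synthesis and RNA. Loss with the drug but not the internal morpholino suggests that abundance depends on translation, and the combination may deepen it. For unknown reasons, labs find that ribosome inhibitors lower, raise or do not change COX1 mRNA. A negative drug result alone would not make your morpholino result an artifact.
7. If you measure ribosome-bound mRNA, harvest early and divide its fold change by the input fold change, so that depletion does not inflate the loading defect.

The evidence for depletion rests on one cell line, so establish its size yourself and test other targets separately. Before claiming faster degradation, you would also need to measure RNA half-life.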